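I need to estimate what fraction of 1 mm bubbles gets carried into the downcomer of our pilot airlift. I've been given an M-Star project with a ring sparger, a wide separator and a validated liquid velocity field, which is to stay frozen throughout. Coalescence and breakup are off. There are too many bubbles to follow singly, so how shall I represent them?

The usual choice is parcels, which means having one object act for a crowd. That can go wrong when the crowd's push on its surroundings is undercounted. In a two-way coupled airlift, M-Star's square-root default makes fifty bubbles push like seven and roughly halves circulation, unless the third-law exponent is changed to 1. That would make me underestimate carry-under.

But this error needs a route from bubble force back to liquid velocity, and a frozen field has none. My liquid moves the bubbles and cannot respond to them, so the exponent has nothing to alter. I'll use ordinary parcels of 50, leave that setting alone, and report the fraction of released bubbles that enters the downcomer.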